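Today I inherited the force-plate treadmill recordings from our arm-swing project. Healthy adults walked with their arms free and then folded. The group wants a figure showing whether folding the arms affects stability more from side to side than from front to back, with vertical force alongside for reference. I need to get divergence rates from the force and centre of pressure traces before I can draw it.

These traces arise from repeated footfalls, yet their periods do not predict how long divergence grows rapidly. I expect about 0.5–0.75 stride for force, 1.5–2 for sideways centre of pressure and longer for front-to-back. One shared window would compare unlike portions and could distort my directional contrast.

For each log divergence curve y, I will instead fit between the first crossings of 10% and 90% of the way from y(0) to its maximum. Those timings are thinly supported, so I will plot through to the plateau and confirm that each fit covers the rapid rise.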